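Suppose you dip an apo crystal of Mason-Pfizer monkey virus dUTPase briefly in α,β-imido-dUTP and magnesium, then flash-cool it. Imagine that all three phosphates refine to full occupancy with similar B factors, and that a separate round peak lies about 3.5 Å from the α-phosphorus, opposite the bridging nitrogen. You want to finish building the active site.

Question 1. When does a peak near this phosphorus call for a specially prepared product reference?

Answer. It does in partly reacted co-crystals of this enzyme and analogue, where the leaving group is weak and the peak lies within bonding distance. Soaked dUMP leaves such a peak empty. The pose that fills it comes from identical co-crystals aged for over 4 days, until their leaving-group density disappears.

Question 2. How much product could be modelled in the present crystal?

Answer. There is essentially none to model. The β- and γ-phosphates give the substrate occupancy q, and product takes the remainder, 1 − q. Here q is 1, so the remainder is zero. No choice of dUMP pose could account for the peak, and an aged crystal would add nothing.

Question 3. What should you build?

Answer. A resolved peak at 3.5 Å is too distant to be bonded to phosphorus and is well placed for the attacking water. Build intact analogue plus one water, inspect its hydrogen bonds, and refine as usual.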